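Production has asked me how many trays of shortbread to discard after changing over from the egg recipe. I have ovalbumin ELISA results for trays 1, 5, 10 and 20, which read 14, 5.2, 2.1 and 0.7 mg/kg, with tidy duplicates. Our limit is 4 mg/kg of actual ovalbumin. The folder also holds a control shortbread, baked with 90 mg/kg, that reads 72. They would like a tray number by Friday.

The control's 80% recovery would clear tray 10 at 2.6 mg/kg. But recovery can fall to around 40% at trace levels in an identical bake, making that tray about 5. Tidy duplicates wouldn't warn me. Evidence for that drop is narrow, so I need my own figures. I'll add egg to dough to give 0, 2, 4, 8 and 20 mg/kg after baking, extract these alongside the trays, and interpolate true content between neighbouring readings. The discard must extend until trays read below a separately baked 4 mg/kg reference by more than the uncertainty.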